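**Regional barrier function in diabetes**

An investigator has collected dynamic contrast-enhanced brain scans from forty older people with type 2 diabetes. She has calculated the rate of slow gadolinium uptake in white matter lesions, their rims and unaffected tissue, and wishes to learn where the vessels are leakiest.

The Patlak uptake slope reflects both permeability and vessel surface, so it cannot rank leakiness alone. Report the intercept, plasma volume (vp), for every region. Fit a repeated-measures model of slope on region with and without vp, presenting both sets of contrasts with confidence intervals. Check whether lesion and rim vp are raised or lowered, as findings vary between laboratories. An increase that persists suggests greater permeability. One that disappears leaves the question open, because lesions can have fewer, wider vessels holding more plasma per unit surface, which makes adjustment overcorrect.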